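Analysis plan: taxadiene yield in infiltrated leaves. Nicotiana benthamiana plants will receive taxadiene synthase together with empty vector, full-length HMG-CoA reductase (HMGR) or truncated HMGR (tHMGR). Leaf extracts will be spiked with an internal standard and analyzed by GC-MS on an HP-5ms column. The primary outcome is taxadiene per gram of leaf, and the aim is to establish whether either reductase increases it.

Each reductase will also be expressed without the synthase. HMGR, and especially tHMGR, raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107, so routine integration could show a gain where none exists. We will acquire full scans and trace that compound's extra ions, 218, 203, 175 and 147. If it is present, we will adjust the separation before integrating. A gain will count only if the resolved peak grows, matches taxadiene's spectrum and is absent without the synthase. Merged peaks will be reported as undetermined.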